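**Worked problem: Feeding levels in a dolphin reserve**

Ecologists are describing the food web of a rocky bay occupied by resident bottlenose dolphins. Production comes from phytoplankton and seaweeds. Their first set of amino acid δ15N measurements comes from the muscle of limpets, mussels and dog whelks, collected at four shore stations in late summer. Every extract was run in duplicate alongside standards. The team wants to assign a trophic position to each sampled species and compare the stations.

Most analysts would begin with the glutamic acid–phenylalanine equation:

TP = 1 + (Glu − Phe − 3.4)/7.6

Here that is the right choice. The equation runs into trouble when the tissue comes from a cetacean, in which the two amino acids separate less with each trophic step than the constants assume. For dolphin skin, one would consider a proline-based estimate and verify it on animals of known diet, since experience with that alternative is uneven. The dolphins in this bay, however, supplied none of the samples. Mollusks in an algal food web are well within the ordinary use of the equation.

First, review the measurements. Confirm that the standards returned their accepted values and that both amino acids gave clean peaks large enough for duplicates to agree.

Second, average the duplicates and subtract phenylalanine from glutamic acid for each animal. Phenylalanine changes little on passing from food to these consumers, so the subtraction removes most local variation in source nitrogen.

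Third, subtract 3.4‰, the difference already present in algae. Divide by 7.6‰ to obtain the number of feeding steps, and add one for the producers. A gap of 11.0‰, for example, corresponds to a trophic position of 2.0.

Fourth, carry the uncertainty in the measurements and constants through the calculation, and summarize each species by station. Avoid interpreting differences that are small relative to their uncertainty.

Fifth, set the estimates beside natural history. Limpets and mussels should be close to 2, while dog whelks, which eat mussels and barnacles, should be around 3. Investigate any large departure before reporting it.

Finally, compare stations one species at a time. A shift in phenylalanine with an unchanged gap indicates a different nitrogen baseline, whereas a wider gap indicates feeding at a higher level. These samples need no further adjustment.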